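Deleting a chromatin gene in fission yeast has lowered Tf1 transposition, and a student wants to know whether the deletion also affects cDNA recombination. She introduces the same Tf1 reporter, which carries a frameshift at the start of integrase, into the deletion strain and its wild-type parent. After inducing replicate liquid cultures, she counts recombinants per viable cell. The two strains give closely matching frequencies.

A frameshift reference misleads when the test strain makes integrase, because the protein raises recombination even without catalyzing integration. Such a strain must be compared with a stable, catalytically dead integrase.

Here both hosts carry the frameshift, so neither receives that help and the direct comparison is fair. Divide the deletion strain's frequency by the parent's, and report the ratio with its uncertainty. A ratio near one means that the deletion has no detectable effect on recombination in the absence of integrase. Explaining the transposition defect will take further work.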